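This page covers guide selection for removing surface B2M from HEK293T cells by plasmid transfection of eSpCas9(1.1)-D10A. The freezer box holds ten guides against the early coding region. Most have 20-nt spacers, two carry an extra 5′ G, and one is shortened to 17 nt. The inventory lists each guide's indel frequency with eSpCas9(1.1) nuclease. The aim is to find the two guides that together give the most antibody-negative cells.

1. Start with all ten guides, whatever their length or inventory value. Poor nuclease guides can perform well in nickase pairs, possibly because RuvC cutting is unnecessary or a strong partner compensates.
2. Map all opposite-strand, PAM-out combinations up to about 100 bp apart. Several partners give each guide a fair chance.
3. Transfect each combination with eSpCas9(1.1)-D10A on three separate occasions. Rescue is documented at few targets and is uncertain with a mismatched 5′ G, so the pair itself must be tested.
4. Include non-targeting and lone-guide nickase wells, equalizing total DNA. These are only controls, since single nicks rarely disrupt a gene.
5. Record transfection near day 3 and B2M loss near day 10. Compute (negative fraction − background) / transfected fraction so that delivery does not decide the ranking.
6. Retire a guide only if all its pairs trail by more than replicate variation, because one failure may reflect its partner.
7. Repeat the top pairs and sequence across both nicks to confirm editing. Settle ties by predicted off-targets.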